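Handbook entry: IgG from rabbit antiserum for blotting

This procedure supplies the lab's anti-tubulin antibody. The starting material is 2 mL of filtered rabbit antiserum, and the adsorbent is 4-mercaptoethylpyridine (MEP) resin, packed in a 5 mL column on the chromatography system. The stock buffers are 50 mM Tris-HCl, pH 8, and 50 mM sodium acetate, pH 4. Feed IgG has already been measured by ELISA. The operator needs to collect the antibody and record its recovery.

Use the stock acetate. Weak buffer can leave most antibody bound when concentrated MEP particles are eluted in one small batch volume, which may call for about 0.5 M acetate. This resin is in a column, where fresh eluent continually lowers the pH and carries released protein away, so the standard procedure applies.

1. Equilibrate, load and wash in the Tris buffer, because MEP binds antibody while the ligand is uncharged. Keep the flow-through and washes for the recovery calculation.
2. Do not rinse with water, which may strip rabbit antibody.
3. Elute with 50 mM acetate, pH 4, so that ligand and antibody repel each other. Collect until the outlet reaches pH 4 and absorbance returns to baseline.
4. Neutralize the fractions promptly to limit acid damage.
5. Divide eluted IgG by feed IgG minus flow-through and wash IgG. Experience with MEP varies between labs, so confirm release on your own run.
6. Check the pool by SDS-PAGE, since absorbance cannot distinguish albumin from antibody.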